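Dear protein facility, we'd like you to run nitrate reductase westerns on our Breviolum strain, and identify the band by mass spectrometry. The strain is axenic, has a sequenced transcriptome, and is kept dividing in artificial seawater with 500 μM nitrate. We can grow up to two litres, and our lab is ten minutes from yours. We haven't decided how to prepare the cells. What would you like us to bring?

Thank you for the details. With algal samples, people commonly worry about proteins from accompanying bacteria, but an axenic strain removes that concern.

The harder matter is catching the cells when they hold plenty of the target. Living on a substrate day after day doesn't guarantee a large stock of the enzyme that handles it. One possibility, still unproven, is that a very modest amount keeps pace once growth has settled. Your routine culture is in that settled condition, so even two litres could leave us with no band to locate, and you would be paying us to optimise a method that had nothing wrong with it.

Breviolum on plentiful nitrate often shows little or no nitrate reductase by western, despite assimilating the nitrate. It does accumulate the protein when fed after a period of starvation, so please prepare it that way.

Start with at least three exponential cultures, and freeze a replete pellet from each. Transfer the remainder to nitrogen-free medium for four days, then freeze a baseline pellet. Add 500 μM nitrate and illuminate at around 150 μmol photons per square metre per second. Check that no supplement contains ammonium, which suppresses the signal. Harvest at three and six hours, freezing immediately, since live cells lose the band within six hours of leaving nitrate. Bring all the pellets on dry ice. We'll run them beside purified plant enzyme, and cut the region near 110 kDa from a matching gel of the strongest induced sample.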